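Can a helpful treatment destroy what it is meant to deliver? Detergent normally frees nuclei from cells. In frozen shrimp digestive gland, thawing has already freed them, and the usual detergent can ruin them, probably by attacking their exposed surfaces.

Likewise, the two-ended linker 1,3-diaminopropane joins certain polymer chains, but a large excess gives a material that softens at a lower temperature. Linkers attached at one end probably curl into rings, wasting attachment sites. In both cases, treatment beyond what is needed reduces the product.

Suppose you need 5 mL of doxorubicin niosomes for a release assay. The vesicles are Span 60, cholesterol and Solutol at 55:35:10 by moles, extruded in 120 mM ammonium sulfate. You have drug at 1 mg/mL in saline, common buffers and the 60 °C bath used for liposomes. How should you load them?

Heat, like the detergent or extra linker, is a push that can overshoot. These membranes admit drug unheated, much as thawing alone releases the nuclei. Warming apparently drains the gradient that draws drug inward, so the bath would waste drug. Room temperature loads better. Separately, alkaline Tris roughly doubles measured entrapment relative to PBS.

1. Exchange into 0.1 M Tris, pH 9.0, shortly before loading.
2. Mix nine volumes of vesicles with one of drug.
3. Leave at room temperature in darkness for about an hour.
4. Expect 55–70% entrapment, and remove free drug.
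5. Compare vesicles with Tris on both sides, since some uptake needs no gradient.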